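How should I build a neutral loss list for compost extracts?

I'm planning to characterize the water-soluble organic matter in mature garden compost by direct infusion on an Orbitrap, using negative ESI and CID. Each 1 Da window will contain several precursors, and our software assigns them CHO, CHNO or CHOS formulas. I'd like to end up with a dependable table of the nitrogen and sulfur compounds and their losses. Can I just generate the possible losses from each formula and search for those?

Search a broad list that includes P, Cl and F losses before you let the formulas exclude anything. A list generated from a formula can only agree with it. In dissolved organic matter from land, some precursors given CHNOS formulas, CHOS above all, match losses with those other elements. The evidence is thin, and it isn't established how often this happens or whether compost extracts do it, so check yours as follows.

1. Recalibrate using predictable losses, such as water and carbon dioxide. Don't delete peaks that the software couldn't assign.
2. For every precursor in a window, calculate precursor m/z minus product m/z for every measured product.
3. Look those values up among thousands of losses taken from negative-ion reference spectra. A tolerance of ±0.0002 Da is workable.
4. Starting with intense precursors that fragment well, compare the elements in the hits with the assigned formula. Expect mostly agreement, with sulfur losses dominating for CHOS and nitrogen losses for CHNO. The proportions differ widely between precursors, so a low one doesn't condemn a formula.
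5. Inspect precursors that barely break apart. They should collect few hits or none. If so, indiscriminate matching is unlikely, although any individual hit could still be accidental.

Repeated disagreement doesn't prove that you have found an organohalogen or a phosphorus compound. An unresolved neighbor, a single wrongly assigned ion and coincidence are all possible. I'd first try rerunning the assignment with P, Cl and F enabled and measuring again at higher resolution. If chlorine comes up, look for its ³⁷Cl partner at a resolution that splits it from ³⁴S. A ³⁴S signal favors sulfur but leaves room for other ions.

For your table, retain formulas with consistent hits, without calling the peaks pure. Enter "inconclusive" where hits are scarce, as they often are for weak signals. Enter "uncertain" wherever contradictions recur, and leave new elements out until you have independent confirmation.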